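Prime editing can be used to write a stop codon into a reporter gene, with protein loss serving as the score. However, the editor's DNA-nicking component can lower protein merely by being targeted there, through an unknown mechanism. A control that sends the editor nowhere misses this and overstates editing.

Opposed feeds of acid and base can be used to switch a surfactant on and off in a shallow well. The resulting vortices seem to demonstrate surface-tension forces. Yet they also form when a surfactant ingredient is missing, perhaps because the liquids differ in density.

The mechanisms are unrelated, but each intervention brings more than its intended activity. An informative control preserves the intervention and disables only that activity.

**Worked case**

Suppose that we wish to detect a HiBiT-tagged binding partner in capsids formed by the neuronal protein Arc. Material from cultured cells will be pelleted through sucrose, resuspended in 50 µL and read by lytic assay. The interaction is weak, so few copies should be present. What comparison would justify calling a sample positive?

Adding capsids is like placing the nicking enzyme or running the feeds, while light from the tag is the intended activity. Any light from the remaining material would be read as binding partner, and could suggest an association that does not exist.

Arc capsids may or may not give such background. Untagged MMLV/VSV-G virus-like particles do, although buffer and untransfected conditioned medium fail to reveal it. A lytic HiBiT result for a scarce component must accordingly be set against matched untagged particles.

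Obtain about three independent preparations with the untagged partner, pelleted identically. Measure Arc by immunoblot, and assay matched inputs undiluted and at tenfold and hundredfold dilutions on one plate. Within the linear range, call a sample positive only if it exceeds the untagged mean by more than three standard deviations of those preparations, and quantify only the excess over that mean.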